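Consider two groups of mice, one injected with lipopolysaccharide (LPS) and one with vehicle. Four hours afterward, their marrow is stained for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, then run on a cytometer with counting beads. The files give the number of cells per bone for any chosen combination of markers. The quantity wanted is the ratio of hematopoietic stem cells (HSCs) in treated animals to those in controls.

Let N be HSCs per bone and f their CD201⁺ fraction. A gate requiring CD201 captures N × f cells, so:

Observed ratio = (N treated ÷ N control) × (f treated ÷ f control).

LPS rapidly lowers CD201, shrinking the second factor. If f halves, unchanged N appears halved. Remove that factor by counting Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in both groups, and report f separately. This count appears stable at four hours, but the evidence is narrow, so compare Sca-1 and c-Kit intensities between groups and pilot new conditions.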